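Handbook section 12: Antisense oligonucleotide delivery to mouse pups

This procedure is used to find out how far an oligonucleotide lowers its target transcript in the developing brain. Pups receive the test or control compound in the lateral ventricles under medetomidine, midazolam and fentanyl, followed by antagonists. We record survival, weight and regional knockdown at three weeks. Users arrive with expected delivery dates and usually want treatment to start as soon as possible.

A rushed experiment on newborns could record successful recovery in the afternoon and then blame the oligonucleotide for a dead litter next day. Before 48 hours of age, this anaesthetic alone can kill practically every pup, with death coming 12-24 hours after an apparently normal awakening.

1. **Schedule dosing for 48-72 hours after the last birth.** Pups tolerate the regimen by then, while one-day-olds fare as badly as newborns. Prefer 54-60 hours, using the latest plausible birth time, as the limit is not precisely established. Earlier knockdown needs approval for other anaesthesia, since reduced doses are not a demonstrated remedy.
2. **Select thriving litters.** Existing losses make later deaths uninterpretable.
3. **Weigh each pup and use veterinarian-approved doses.** The standard subcutaneous amounts are 0.5 mg/kg medetomidine, 5 mg/kg midazolam and 0.05 mg/kg fentanyl, in 2.5 µL/g. Multiply mg/kg by grams and divide by stock mg/mL to obtain each volume in µL.
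4. **Allow 5-10 minutes for deep anaesthesia, with warming.** Deliver no more than 2 µL to each ventricle, the conventional limit.
5. **Antagonise no later than 30 minutes after induction.** Use 2.5 mg/kg atipamezole, 0.5 mg/kg flumazenil and 1.2 mg/kg naloxone. Supply other analgesia, because opioid relief ends too.
6. **Revisit the cage throughout the next day and night, then daily.** Record respiration, colour and milk spots, because waking does not establish survival.
7. **Start small.** Follow a few treated pups and untreated littermates for 24 hours or more before adding litters, to confirm the timing in your colony.
8. **Verify distribution and knockdown in tissue.** Survival says nothing about delivery. If coverage is poor, review concentration or placement. Any behavioural work also needs untreated and anaesthesia-only controls, since mild drug effects cannot be ruled out.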